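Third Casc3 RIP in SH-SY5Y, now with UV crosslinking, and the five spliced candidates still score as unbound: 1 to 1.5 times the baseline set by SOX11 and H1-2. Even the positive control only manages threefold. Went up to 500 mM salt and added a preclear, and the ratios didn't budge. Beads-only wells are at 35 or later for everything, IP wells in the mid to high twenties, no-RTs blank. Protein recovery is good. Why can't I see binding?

My best bet is that you are seeing binding, but your baseline transcripts are bound too. Your IPs are far above beads-only, and harsher washing changed nothing. SOX11 and H1-2 are intronless, but Casc3 can crosslink weakly to intronless mRNAs, including histone mRNAs, and dividing by them would cancel real signal. This varies with transcript and protocol, so check both in your cells.

Replot everything as percent input, with the same amplicon in a control IP as background (beads-only for now, matched IgG next time), then consider these causes in order:

- Casc3 associates with your references. Test the existing cDNA for a mitochondrial mRNA such as MT-CO1. Much lower recovery than SOX11 and H1-2 would suggest your baseline is too high.
- The antibody brings down RNA independently of Casc3, which beads-only wells cannot reveal. Matched IgG helps, but the decisive control is the same IP from Casc3-depleted cells. If signal persists, change antibody or use a tag.
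- Occupancy on your candidates is low because translation removes exon junction complexes. Try 100 µg/ml cycloheximide for two to three hours and look for rising recovery.

I'd run the extra qPCR now, then one RIP with and without knockdown, scoring each transcript by how much recovery it loses. If candidates and references all fall, both are bound. Further wash optimization is unlikely to help. If you need to establish binding specifically at junctions, move to CLIP and look about 24 nucleotides upstream of them.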